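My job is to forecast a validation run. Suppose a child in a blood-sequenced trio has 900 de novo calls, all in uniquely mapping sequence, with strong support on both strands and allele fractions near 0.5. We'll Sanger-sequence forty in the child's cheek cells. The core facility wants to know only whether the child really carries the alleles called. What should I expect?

Miscalled bases are the obvious worry, but strong, balanced support in unique sequence makes them unlikely.

The size of the count does remind me that novelty is being judged from a sample that may have lost something. A deletion in a parent's dominant blood clone can hide inherited variants, making hundreds look new. Anyone inferring a germline rate would first need to look for clustered calls and parental loss of heterozygosity.

That may well be happening here, but it misleads only about where an allele came from, and I'm being asked whether it is present. Inherited variants and new germline mutations both make the child heterozygous. I'll pick forty sites at random, run the usual reactions on the child alone, and expect nearly all readable traces to show both alleles.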